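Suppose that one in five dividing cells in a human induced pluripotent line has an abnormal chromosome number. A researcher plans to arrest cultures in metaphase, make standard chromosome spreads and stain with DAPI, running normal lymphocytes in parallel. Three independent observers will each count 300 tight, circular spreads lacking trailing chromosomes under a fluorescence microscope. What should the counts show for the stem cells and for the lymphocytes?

I start with 20% of dividing cells being abnormal. Metaphase arrest samples that same population, and swelling and fixation should keep each chromosome set together until the cell reaches the slide.

There, a bursting cell can shed chromosomes or pick up a neighbour's, turning a normal cell into an abnormal count, usually a low one. To obscure the result, this would have to affect something like a tenth of spreads or more. Choosing tight, circular spreads without trailing chromosomes removes most broken cells, so I would expect a residual error of roughly a few percent, which the lymphocytes will help reveal.

I also wonder whether tight spreads hide chromosomes through overlap. Occasionally they will, but DAPI outlines chromosomes well, and disagreement between observers should flag ambiguous cases. Nor should one extra or missing chromosome change a spread's shape enough to bias selection.

I therefore expect about 20% of stem cell spreads, perhaps slightly more, to have a count other than 46. That is around 60 of 300 per observer, with sampling uncertainty of roughly five percentage points either way. The lymphocytes should overwhelmingly show 46, with at most a few percent deviating, mainly through apparent losses, leaving a clear difference between the two.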